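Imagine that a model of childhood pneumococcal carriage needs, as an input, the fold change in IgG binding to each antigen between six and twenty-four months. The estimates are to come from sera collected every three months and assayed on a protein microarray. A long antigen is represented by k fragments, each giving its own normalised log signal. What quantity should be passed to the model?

Each fragment captures antibodies to its own part of the antigen, so each can change by a different amount. Write its initial log signal as b(i) and its final signal as b(i) + d(i).

If every d(i) equals d, both the maximum and the mean rise by d, and either gives the right answer.

Now let fragment 1 be constant and always brightest. The maximum equals b(1) at both ages, so its change is zero regardless of the others. The leader never switches to alert us.

The mean changes by the sum of the d(i) divided by k. This is d(k−1)/k if all the others rise by d, and d/k if just one does. With four fragments, a fourfold rise in one becomes about 1.4-fold overall.

A constant leader is exceptional but real: ZmpB's N-terminal region stays high in heavily colonised infants and dominates even the mean.

Hence, plot every fragment against age first. Supply one fold change where the curves are parallel. Where a flat leader overlies changing fragments, supply separate estimates for that region and the others.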